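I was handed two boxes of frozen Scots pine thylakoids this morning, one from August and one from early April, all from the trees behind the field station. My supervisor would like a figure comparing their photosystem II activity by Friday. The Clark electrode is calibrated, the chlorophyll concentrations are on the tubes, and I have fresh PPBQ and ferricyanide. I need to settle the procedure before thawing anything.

My habit is to use air-saturated buffer, but pine membranes take up oxygen under the lamp, and my acceptors won't stop them. August could level off within the minute, and April could run backward and look dead. A dark control would miss a reaction that needs light.

So I need to starve that reaction. I'll run nitrogen through the chamber until it reads zero, then load in darkness. Loading brings oxygen back, so I'll keep gassing until it reads zero again. Then I'll seal, switch the lamp straight on and fit the early straight stretch, treating both boxes identically.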